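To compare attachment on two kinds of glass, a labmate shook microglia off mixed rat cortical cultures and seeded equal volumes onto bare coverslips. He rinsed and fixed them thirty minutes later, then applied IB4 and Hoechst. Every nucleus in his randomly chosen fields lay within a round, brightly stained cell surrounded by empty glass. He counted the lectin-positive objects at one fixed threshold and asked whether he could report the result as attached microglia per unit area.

His count is suitable for this comparison. IB4 totals become misleading when faint, ramified microglia are lost against an astrocyte layer, and such cultures need Iba1 or CD11b. Although his cells came from a mixed culture, the coverslips he measured have no such layer, and each nucleus already belongs to a bright, round cell. There is no dim population for the threshold to miss. He can divide the counts by the imaged area, average the fields for each coverslip, and compare the two kinds of glass as planned.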